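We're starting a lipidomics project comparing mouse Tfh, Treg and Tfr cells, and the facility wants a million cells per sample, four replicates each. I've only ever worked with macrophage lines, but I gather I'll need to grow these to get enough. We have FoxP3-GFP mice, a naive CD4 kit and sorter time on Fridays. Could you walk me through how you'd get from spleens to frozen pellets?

A million is realistic with cultured Tfr-like cells, but culture reshapes lipids, so grow all three types and check key findings in fresh cells.

Seed naive CD4 cells on Monday evening for Friday morning, at 40,000 in 200 µl complete RPMI per flat-bottomed 96-well, coated with anti-CD3 and anti-CD28 (2 µg/ml each). Include 5 ng/ml TGF-beta and 10 µg/ml each of anti-IFN-gamma and anti-IL-4 from the start. For Tfr-like cells add nothing else, as TGF-beta induces both CXCR5 and FoxP3. Add 100 U/ml IL-2 for Tregs, or IL-6 and IL-21 (20 ng/ml each) for Tfh-like cells. Yields may vary, so pilot it, confirm FoxP3, Bcl6 and PD-1 by staining, and scale by adding wells, with separate mice per replicate.

Fresh spleens give only tens of thousands of Tfr each, so ask whether the facility can run a targeted panel on 50,000 to 100,000 cells. Each replicate needs an independent pool of five to ten mice, with all three populations sorted together.

- For fresh cells, immunise intraperitoneally under your animal protocol with sheep red blood cells, or 100 µg NP-KLH in alum, seven or eight days before a Friday. Pilot three mice.
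- Mash spleens through a 70 µm strainer. Use your naive kit for cultures, but total CD4 negative selection for fresh sorts.
- Gate live CD4-positive, CD19-negative singlets. Sort Tfh as CXCR5-high, PD-1-high and GFP-negative, Tfr as their GFP-positive counterparts, and Tregs as GFP-positive and CXCR5-negative. Don't require CD25, which many Tfr lose.
- Collect cold, check purity, and wash twice in protein-free PBS or the facility's preferred buffer, at 400 g for five minutes. Aspirate, snap-freeze equal cell numbers and store at -80°C, alongside a processed sheath-fluid blank.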